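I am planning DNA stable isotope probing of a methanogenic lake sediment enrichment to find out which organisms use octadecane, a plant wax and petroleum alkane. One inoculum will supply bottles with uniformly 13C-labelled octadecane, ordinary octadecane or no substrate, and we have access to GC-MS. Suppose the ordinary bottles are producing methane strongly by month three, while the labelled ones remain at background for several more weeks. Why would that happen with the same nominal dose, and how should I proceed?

A delay like this is known in methanogenic enrichments given uniformly 13C-labelled hexadecane, which can start many weeks after their unlabelled counterparts. Its cause is unknown. Ordinary carbon kinetic isotope effects are small, but some organisms may be sensitive to nearly pure 13C. An inhibitory impurity in the labelled preparation could also be responsible. Your methane curves would not distinguish these possibilities, and the hexadecane experience cannot tell you whether octadecane will lag or for how long.

You can protect the experiment without knowing the reason. The main thing is to avoid collecting everything when the ordinary bottles are ready, since that would compare different growth stages and risk recovering too little labelled DNA.

1. Set up at least three bottles per treatment, add spare labelled bottles, and allow extra months. Some labelled bottles may stay inactive after others have started.
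2. Measure headspace methane in every bottle every one to two weeks.
3. Subtract the mean of the substrate-free controls, and plot each bottle separately.
4. Harvest the ordinary bottles during their exponential rise, and freeze the material.
5. Keep following the labelled bottles, and harvest only active ones when they reach that same phase. This will not shorten the wait, but late starters can still yield usable labelled DNA.
6. Compare gradients from those corresponding phases, however far apart the dates are.

If the cause matters to your conclusion, check the labelled stock's purity and concentration by GC-MS, and try a repurified or independently made lot. If the lag disappears, change the reagent. If it persists, isotope sensitivity becomes more plausible, though still unproven, and you should budget more time or try a lower labelling level.

If you only need to know who assimilates the carbon, report the delay as unexplained and harvest each treatment by its own methane curve.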